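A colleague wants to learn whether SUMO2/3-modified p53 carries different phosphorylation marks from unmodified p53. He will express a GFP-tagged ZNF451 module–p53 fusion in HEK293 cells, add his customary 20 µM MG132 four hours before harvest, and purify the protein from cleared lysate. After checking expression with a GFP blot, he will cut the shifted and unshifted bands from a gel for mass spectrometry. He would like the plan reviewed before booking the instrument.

Reaching for MG132 is what nearly anyone would do to protect SUMO conjugates, but here it works against the goal. With this substrate, cell line and treatment, the fusion recovered from cleared lysate shows less SUMO2/3 signal. His comparison depends on having enough protein in the shifted bands, and phosphopeptides missed through low yield could be mistaken for absent marks. The expression check offers little protection, because total fusion does not change significantly.

Not every lab gets the same outcome from inhibiting the proteasome, so he should run a small test with his own construct. He needs drug-treated and vehicle-treated cells, each lysed both normally and in hot SDS to catch any conjugates that would pellet. After diluting the SDS, he should immunoprecipitate with an antibody that recognizes denatured GFP and divide the SUMO2/3 signal by the GFP signal.

If treatment improves the ratio, MG132 can stay. If only normal lysis shows a loss, he should purify from hot SDS extracts. If both show a loss, or there is no difference, he should prepare the samples without MG132.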